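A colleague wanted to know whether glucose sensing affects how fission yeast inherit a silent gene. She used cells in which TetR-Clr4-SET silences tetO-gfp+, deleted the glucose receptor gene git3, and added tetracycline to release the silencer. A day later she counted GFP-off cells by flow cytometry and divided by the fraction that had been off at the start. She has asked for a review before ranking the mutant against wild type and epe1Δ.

First overlay the complete GFP distributions from before tetracycline, because the ranking measures memory only if the strains began equally silenced. Include an unsilenced control, and fix the off gate at the 99th percentile of GFP-negative cells.

Expect git3Δ to start brighter than wild type. Losing Git3 lowers the anti-silencing factor Epe1 and increases spreading at the mating-type boundary, yet it weakens silencing at this reporter. Low glucose does too, whereas epe1Δ starts properly silenced. The cause is unknown and the evidence is limited, so her own overlay should decide.

If the baselines match, her calculation stands: retention is the final off fraction divided by the initial off fraction, compared by doublings as well as hours. If git3Δ is shifted, she should remove it from the ranking and report an initial silencing defect with inheritance unresolved. Division adjusts for how many cells were off, but it cannot give those cells the same starting chromatin, and it becomes unstable when they are few. The comparison of wild type with epe1Δ remains usable.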